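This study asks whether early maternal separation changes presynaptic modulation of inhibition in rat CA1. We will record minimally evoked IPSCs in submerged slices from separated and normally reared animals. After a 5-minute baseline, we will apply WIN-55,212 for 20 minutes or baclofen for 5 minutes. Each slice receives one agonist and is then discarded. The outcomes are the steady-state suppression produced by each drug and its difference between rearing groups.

Prolonged WIN exposure complicates analysis when another modulator must subsequently be measured on the same input. The drug is lipophilic and clears poorly, so the later measurement lacks a recovered control period. Such designs can use a 2-minute, 1 µM pulse under fast perfusion, followed by verified washout.

Here, no slice receives a second agonist, so nothing depends on recovery. We will retain the conventional long application. It also suits our outcome, since a brief pulse would probably underestimate steady-state inhibition.

For WIN, we will average all sweeps in the final 5 minutes, including failures, after confirming that the response has leveled off. For baclofen, we will use minutes 3-5. Percentage suppression will be calculated as 100 × (1 − drug mean / baseline mean). Recordings whose series resistance changes by more than 20% will be excluded, and time-matched vehicle recordings will estimate rundown. For each drug, we will plot every input and estimate the group difference with a confidence interval, accounting for the clustering of slices within animals and litters.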